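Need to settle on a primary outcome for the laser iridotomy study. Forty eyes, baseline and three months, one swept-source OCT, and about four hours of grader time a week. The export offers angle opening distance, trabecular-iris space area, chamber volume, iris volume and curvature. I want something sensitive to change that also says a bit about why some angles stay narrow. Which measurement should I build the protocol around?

Build it around angle opening distance at 750 micrometres from the scleral spur (AOD750), with iris curvature as the prespecified explanatory secondary outcome. AOD750 responds clearly to iridotomy, is widely reported and needs little grading beyond confirming the spur. Use the change in its mean across the four quadrants, giving one value per eye.

No single measurement will also explain why an angle stays narrow, but the pair gets you close. An iris that flattens as the angle opens indicates relieved pupillary block. If it flattens and the angle stays narrow, consider plateau iris or a thick peripheral iris. If it remains bowed, check that the iridotomy is patent and look for a large lens vault. Add lens vault and iris thickness if available, as they use the same spur marks. Confirming plateau iris requires ultrasound biomicroscopy, because OCT shows the ciliary body poorly.

Trabecular-iris space area is a reasonable substitute if the peripheral iris is very irregular, though it can sit near zero in closed angles. Chamber volume is better if spurs are often ungradable, but says less about the angle itself and needs many more slices checked. Iris volume changes too little to be a useful primary outcome. It can also read low, because automatic outlines may miss the poorly defined root and pupil margin even on clear scans. If you want to report it, check a few eyes on your software first, as correcting every slice would stretch your grader time.

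Allowing ten minutes for the horizontal and vertical slices, your 80 examinations need about 13 hours, or roughly a month of grader time including a 20% regrade. Time ten examinations first, and mask the grader to visit as far as the iridotomy permits.

Scan both visits after five minutes in darkness, before any drops, with the lids held clear. In particular, take the baseline before pilocarpine, and record pupil diameter each time. Define persistent narrowing in advance, for example as iridotrabecular contact in two or more quadrants, and account for pairing if anyone contributes both eyes. With forty eyes, treat the analysis of mechanisms as exploratory.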